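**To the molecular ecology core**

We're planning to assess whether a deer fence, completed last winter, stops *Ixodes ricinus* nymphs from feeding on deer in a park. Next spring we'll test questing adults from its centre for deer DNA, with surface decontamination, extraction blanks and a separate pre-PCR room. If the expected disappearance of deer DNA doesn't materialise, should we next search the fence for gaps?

**Reply**

Contamination is the usual worry with trace DNA, but your blanks and separate room address that. I'm more concerned that you'd infer recent contact from a material that can persist long after its source has gone. Such signals accumulate history. When injected cells are followed by PET, radioactive metal from dead cells settles in bone, suggesting cells where there may be none.

Here the deer DNA could likewise outstay the deer. Next spring's adults may have fed as larvae before the fence went up, so a sound fence could appear to leak.

Larval host DNA can survive two molts in this tick, and can be the only DNA that an adult yields. One host therefore doesn't identify the nymphal meal, and deer plus mouse may be two real meals. Reports from other labs are mixed, so let's check our assay on adults reared with a different blood at each stage.

Before paying for repairs, look for deer directly with cameras and track surveys. Report positive adults as having fed on deer at either immature stage, however strong the signal. Then repeat the collection once even the adults' larval meals must postdate the fence, assaying each extract in triplicate.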